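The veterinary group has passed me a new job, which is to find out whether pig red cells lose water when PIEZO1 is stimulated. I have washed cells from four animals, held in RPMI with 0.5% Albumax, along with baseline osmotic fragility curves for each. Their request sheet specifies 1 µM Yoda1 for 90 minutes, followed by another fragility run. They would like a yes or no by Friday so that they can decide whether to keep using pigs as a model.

Could I trust a "no" at 90 minutes? Even human cells would fail that test. At this dose in RPMI/Albumax they track vehicle for some 3 hours and only become measurably drier at around 6, although half an hour suffices in saline with 2 mM calcium. Weak Gardos activation in low-calcium RPMI is the likely explanation, though unproven. The human timing is thinly supported and pigs may differ, so I need to find their onset myself.

I'll incubate at 37 °C and take samples at 0.5, 3, 6 and 24 hours, each paired with the same animal's vehicle control. I'll also treat cells for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, including human cells as known responders.

Four-parameter fits will give me C50, the tonicity of half-maximal lysis. A negative treated-minus-vehicle difference suggests dehydration, which I'll confirm from wet and dry pellet weights. If pig cells shift early only in saline, they respond and the medium is delaying them.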